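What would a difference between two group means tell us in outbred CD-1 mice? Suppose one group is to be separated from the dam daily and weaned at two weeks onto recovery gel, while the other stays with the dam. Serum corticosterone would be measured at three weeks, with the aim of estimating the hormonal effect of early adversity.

Each treated pup's value arises from separation, early weaning and a week of feeding. Writing G, M and D for mean corticosterone with gel, moistened chow and dam rearing gives G − D = (G − M) + (M − D).

The planned comparison thus includes a diet term, G − M. In C57BL/6J mice that term accounts for nearly all the rise, so G − D cannot size a chow experiment.

To estimate it in CD-1 mice, split several separated litters between the foods at weaning. If G exceeds both M and D, report a diet-dependent rise. If G and M agree, standardize on chow.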